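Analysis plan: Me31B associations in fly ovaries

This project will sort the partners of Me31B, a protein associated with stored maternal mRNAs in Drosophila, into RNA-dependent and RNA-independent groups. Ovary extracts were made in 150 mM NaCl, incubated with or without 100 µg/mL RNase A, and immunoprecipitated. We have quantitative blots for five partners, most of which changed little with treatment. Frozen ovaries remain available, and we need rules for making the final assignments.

Stored maternal mRNAs are densely packaged with protein, and these were digested only at 150 mM NaCl. Such packing may keep RNase A away from bridging RNA, so an unchanged band cannot yet count as RNA-independent. Evidence for this protection comes from limited work in cultured cells, and we will check whether it applies to ovaries.

Partners already released will be scored as RNA-dependent. For the rest, we will digest four independent extracts with 100 µg/mL RNase A at 150, 450 and 600 mM NaCl, each beside an enzyme-free control at matching salt. Washes will be identical, and residual RNA will be measured because salt affects digestion.

The endpoint will be partner/bait after digestion divided by partner/bait in the matching control. Assignments will rest mainly on the highest salt at which that control retains the partner. A value near one at 150 mM that declines at higher salt will indicate protected RNA bridging. Values consistently near one will be reported as probably protein-mediated. Partners removed by salt alone will be retested at intermediate salt and otherwise left unassigned.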